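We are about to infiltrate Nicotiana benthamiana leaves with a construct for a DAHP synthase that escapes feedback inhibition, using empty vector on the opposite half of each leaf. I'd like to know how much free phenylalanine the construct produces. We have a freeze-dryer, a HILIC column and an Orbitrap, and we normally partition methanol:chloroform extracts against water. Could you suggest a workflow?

Expect arogenate to climb about a hundredfold. Water partitioning lets around half become phenylalanine, overstating it up to sixfold in arogenate-rich Arabidopsis. The size of the overstatement in Nicotiana isn't established, so include a paired check.

Chill samples on ice and centrifuge at 4 °C. Soak 30–40 mg of frozen powder in 400 µL of 2:1 methanol:chloroform (25 µM norvaline) for an hour, then pellet the debris. Combine 175 µL of extract, 75 µL of chloroform and 135 µL of pH 10, 1% 2-amino-2-methyl-1-propanol. Vortex and centrifuge. Freeze-dry 250 µL from the upper phase, then add 100 µL of 80% methanol with 1 mM NaOH. These two alkaline steps together restrict conversion to 1–5%.

Make sure your gradient resolves the two m/z 164.071 peaks. The later one is arogenate forming phenylalanine ions after the column, so choose by the standard's retention time.

For both leaf halves, process another aliquot with water and no NaOH. Equal phenylalanine means little bias. If water raises it without changing tyrosine or tryptophan, use only alkaline values.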